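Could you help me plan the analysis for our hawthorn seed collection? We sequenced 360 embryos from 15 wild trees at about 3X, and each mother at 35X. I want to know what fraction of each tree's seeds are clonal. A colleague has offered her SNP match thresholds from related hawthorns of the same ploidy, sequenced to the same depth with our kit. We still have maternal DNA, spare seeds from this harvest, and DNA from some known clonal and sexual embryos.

First find out how well each mother matches herself at 3X. Some genotypes mismatch their own DNA enough to make clones look outcrossed, even when ploidy, depth and kit match those of well-behaved relatives. Your colleague's thresholds could therefore misclassify whole families.

1. Make one to three fresh libraries from every mother. Process them like the embryos, at 3X, with your clonal and sexual controls. Downsampling the deep reads helps tune filters but misses variation between libraries.

2. Keep confident biallelic maternal SNPs supported by at least 10–12 reads, thinned to one per kilobase. Score each sample's percentage match separately at maternal homozygous and heterozygous sites, requiring at least 50 of each.

3. Plot replicate scores by mother. Pool mothers that agree, and model any low group separately. This step matters most, because a homozygous cutoff can shift by ten points or more. Embryos scoring like their mother's replicates show no evidence of foreign alleles. Leave any wholly failing family unclassified until its replicates are in.

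4. Set both cutoffs by fifth-percentile quantile regression on replicates and known clones, testing coverage and control type as predictors.

5. Where a group lacks known clones, lower its heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones.

6. Call embryos passing both cutoffs probable clones, although selfed unreduced eggs can also pass. Failing only the heterozygous cutoff suggests selfing, and failing both suggests outcrossing. Failing only the homozygous cutoff suggests an outcrossed unreduced egg or a genetically similar father.

7. Check odd or borderline families by measuring flow cytometric embryo-to-endosperm ratios in your spare seeds.

Expect about 5% of clones to fail each cutoff by design, and remember that recalibration can still miss clones in unusual families. Nobody knows why some genotypes score low or how many do, so include all 15 trees.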